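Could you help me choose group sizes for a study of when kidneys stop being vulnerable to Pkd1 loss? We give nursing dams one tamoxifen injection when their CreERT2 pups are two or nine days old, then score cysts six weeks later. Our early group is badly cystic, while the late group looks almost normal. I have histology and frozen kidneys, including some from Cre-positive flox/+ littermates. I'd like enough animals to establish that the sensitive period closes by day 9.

Before calculating group sizes, find out whether both groups lost the gene to a similar extent. With milk delivery, measured kidney Pkd1 deletion can slide from roughly a quarter of alleles on day 2 to around 1% after the first week, far more than growth explains. That alone could produce your healthy-looking kidneys.

1. Run droplet digital PCR on the flox/+ kidneys from each induction day. Percent deletion is 200 × (1 − R/R0), where R is the ratio of copies inside and outside the floxed region and R0 is the wild-type ratio.
2. Confirm both ages with a calibrated recombined-junction assay. The ratio cannot resolve 1%, and it counts any persisting excised circles as undeleted. Collect at least 100 junction positives per induced sample, and include uninduced controls.
3. If deletion differs, pilot lower day 2 doses until it matches, then compare cysts.
4. Base your power calculation on litters, which can account for most of the variation in disease.

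You can argue for a sensitive period if the difference survives at comparable deletion.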